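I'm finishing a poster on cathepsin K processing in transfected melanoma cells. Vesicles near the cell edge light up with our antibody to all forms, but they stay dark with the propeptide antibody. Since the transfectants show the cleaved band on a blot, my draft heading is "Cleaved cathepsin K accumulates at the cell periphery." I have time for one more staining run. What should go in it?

Include cells that show procathepsin K but no cleaved band on a reducing blot, trying your parental line first. Use both antibodies and identical imaging settings. Folding or a binding partner may hide the propeptide in fixed vesicles, making intact precursor look cleaved. If those cells show the same mismatch, or none qualify, change the heading to "Peripheral cathepsin K lacks an accessible propeptide epitope," which allows either form. If only the cleaving cells show it, your heading gains support, although it still needs independent confirmation, such as a vesicle blot.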